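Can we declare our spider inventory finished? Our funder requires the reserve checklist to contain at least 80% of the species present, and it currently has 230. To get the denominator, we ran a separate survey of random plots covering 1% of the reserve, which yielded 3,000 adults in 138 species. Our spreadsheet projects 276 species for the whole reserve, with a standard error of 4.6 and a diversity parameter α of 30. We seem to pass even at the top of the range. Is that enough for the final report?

Your 4.6 matches √(0.69α), which suggests the spreadsheet uses Fisher's variance for a species count. That plateaus at α ln 2 and ignores how little ground you covered. With 1% sampled, expect the real error to be three to five times as large.

Confirm the formula, test the logseries fit, and recompute from your s species, n adults, plot area a and reserve area A. Solve s = α ln(1 + n/α), then set ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). The variance you need is:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

This gives a standard error near 18 and a 95% interval of roughly 241 to 311 species. Your checklist is therefore about 74% to 95% complete, so you have not shown that it passes.

Report that range as conditional on the logseries holding across the reserve. It excludes clumping and model error, which a good fit in your plots cannot rule out.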